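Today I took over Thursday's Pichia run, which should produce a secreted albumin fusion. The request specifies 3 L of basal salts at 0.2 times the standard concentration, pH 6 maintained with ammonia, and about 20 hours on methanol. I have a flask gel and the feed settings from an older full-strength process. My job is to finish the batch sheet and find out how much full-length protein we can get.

Where does the nitrogen come from? None of the listed salts contains any, so the initial supply is whatever ammonia neutralizes the acid. With about 78 mM phosphoric acid and 14 mM KOH, I get 1.1 × 78 − 14, or roughly 70 mM. The old process began with five times that, and the pH loop will not notice if it runs low.

I could watch a daily gel and react, but proteolysis in this medium can go from invisible to complete between checks. So I am writing 15 g ammonium chloride, which is 5 g/L, onto the sheet ahead of titration and inoculation. That brings me to around 165 mM.

The evidence for this is informal, and our fusion may behave differently. From the glycerol feed on, I will measure ammonium every three hours, add more if it is sinking toward exhaustion, and keep supernatants for reducing gels. The strongest intact band will define our harvest time. I must also warn the purification team about the higher conductivity.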